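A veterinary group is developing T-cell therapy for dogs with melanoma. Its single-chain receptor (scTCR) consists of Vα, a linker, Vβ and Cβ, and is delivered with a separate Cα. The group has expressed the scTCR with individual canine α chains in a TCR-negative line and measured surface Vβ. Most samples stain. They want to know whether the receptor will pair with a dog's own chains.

The usual approach counts this staining as mispairing, which overstates it because neither chain had another partner. In a T cell, β captures α while the supplied Cα occupies the scTCR. Only pairing that survives both contests should count against the construct.

The controls follow from this. Measure the scTCR's Vβ alone (background, B), with Cα (intended assembly, I), and with α plus a nonparental, full-length β from another Vβ family (contested pairing, C). Subtracting background and scaling gives (C − B)/(I − B), an unvalidated index with no cutoff. Compare it across several α chains and replicates.

Next add Cα to the contested mixture. Correct receptors now carry that Vβ too, so look for strong cognate multimer binding instead.

Binding could still reflect a borrowed constant domain. To isolate Vα replacement, use a CDR3α mutant that reaches the surface with Cα but cannot bind. Binding restored by intact parental α must use the incoming Vα.

Evidence is limited to a little work with mouse constant domains, so repeat that last test in primary canine T cells.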